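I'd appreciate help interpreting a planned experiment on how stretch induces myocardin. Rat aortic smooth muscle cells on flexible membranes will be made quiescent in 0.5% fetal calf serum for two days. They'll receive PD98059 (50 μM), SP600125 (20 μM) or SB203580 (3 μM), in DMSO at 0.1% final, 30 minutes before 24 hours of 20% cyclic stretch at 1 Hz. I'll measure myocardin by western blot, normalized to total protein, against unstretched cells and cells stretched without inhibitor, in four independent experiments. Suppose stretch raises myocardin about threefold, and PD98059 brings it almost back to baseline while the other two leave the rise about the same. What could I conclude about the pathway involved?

You could conclude that the rise in myocardin most likely depends on MEK–ERK signalling, with no sign that JNK or p38 is needed under these conditions. PD98059 blocks MEK's activation of ERK and removes nearly all of the response, whereas SP600125 and SB203580, at customary concentrations for inhibiting JNK and p38, leave it intact.

With no vehicle-only group, one might wonder whether DMSO caused the suppression. But all three inhibitor groups receive the same 0.1% DMSO for the same time, and two still show the full threefold rise. If the solvent were responsible, myocardin would have fallen in those groups too. The loss of induction therefore belongs to PD98059.

As with any inhibitor experiment, this addresses whether the pathway is required, and leaves open whether ERK acts on myocardin directly. If the pattern is consistent across your four experiments, you can report that cyclic stretch raises myocardin protein through a PD98059-sensitive pathway, pointing to MEK–ERK as the main route among the three tested.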